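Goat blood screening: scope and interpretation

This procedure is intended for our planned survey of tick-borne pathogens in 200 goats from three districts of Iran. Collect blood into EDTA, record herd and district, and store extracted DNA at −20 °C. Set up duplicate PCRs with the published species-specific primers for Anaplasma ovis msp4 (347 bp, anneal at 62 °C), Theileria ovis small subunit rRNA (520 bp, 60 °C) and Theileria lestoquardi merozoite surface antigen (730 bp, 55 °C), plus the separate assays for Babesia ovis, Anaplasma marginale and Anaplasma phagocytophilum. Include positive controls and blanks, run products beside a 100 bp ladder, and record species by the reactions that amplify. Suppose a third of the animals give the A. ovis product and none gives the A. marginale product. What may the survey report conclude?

A band shows that the extract contained DNA with both primer sites the right distance apart, so the first question is whether anything else could supply them. A. ovis and A. marginale have similar msp4 genes, and primers in shared regions would amplify both. Yours are species-specific, however, and if A. marginale were producing these bands, its own assay should also be positive. Goats are a principal host of A. ovis, and a third is an unremarkable frequency for the region. Without it you would expect empty lanes, and clean blanks make widespread contamination unlikely. Sequencing a few products would be useful confirmation.

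The other question is whether A. marginale could be hidden. Separate reactions prevent competition with the A. ovis product, a working positive control shows that the assay runs, and amplification from about 67 extracts argues against general inhibition. Very low-level carriage could still escape detection, but finding none is what you would expect of a mainly bovine organism.

Provided the controls behave, the report may conclude that A. ovis DNA was detected in about 33% of sampled goats and that A. marginale was not detected. The rough 95% interval for A. ovis is 27 to 40%, and the upper limit for detectable A. marginale is about 1.5%, both somewhat wider once herd clustering is allowed for. Give the results by herd and district, and describe them as infection or carriage. They do not establish clinical disease, or the absence of A. marginale from local cattle and ticks.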